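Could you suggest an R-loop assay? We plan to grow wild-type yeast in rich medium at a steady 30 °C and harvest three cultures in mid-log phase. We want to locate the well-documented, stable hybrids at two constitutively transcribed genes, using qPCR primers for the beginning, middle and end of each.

The standard assay purifies DNA before detecting anything, so I first asked whether your targets would last. Preparation can erase weakly held structures and make them seem never to have existed. That is probably why hybrids at abruptly induced heat shock genes can go undetected despite a working control, and are better captured by crosslinking tagged RNase H1 in cells.

Such a loss needs a fragile target, however. Yours are stable hybrids at continuously active genes, exactly where the standard assay works.

Go ahead with DRIP on unfixed cells. Extract the DNA gently, digest with restriction enzymes that separate your amplicons, and immunoprecipitate with S9.6 antibody. Report percent input beside the customary RNase H-treated control.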